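Tracing stained nerve branches is supposed to reveal decline in the flight muscle connections of ageing flies. Yet in poorly flying mutants, the branches often stay long while their synapses deteriorate. The stain sees membrane with or without intact synapses, so the synaptic proteins have to be scored themselves.

My other reading was on protecting proteins from freezing. A trace of soap-like additive keeps light scattering from rising after the thaw, but only by halting the growth of clumps already formed. Spinning the sample shows that hardly any protein has been saved.

In both, the convenient observation can stay comforting after the valuable property has gone.

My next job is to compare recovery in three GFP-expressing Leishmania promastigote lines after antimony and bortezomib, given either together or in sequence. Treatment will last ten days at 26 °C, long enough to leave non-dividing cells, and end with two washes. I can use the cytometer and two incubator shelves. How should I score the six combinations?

Green, dye-excluding cells would be my long branches or my steady trace. The property I value is the ability to restart a culture, and the cytometer could credit it to cells that have lost it. Unlike those cases, the cause here is unknown, so I have no better stain or quick spin to turn to.

What is known is that drug-exposed quiescent promastigotes can keep both viability signs yet mostly fail to regrow. A line that looks nearly wiped out can recover better, and schedules that stain alike can recover differently.

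I will therefore pilot twelve independent cultures per combination, plus antimony-only controls. After recording absolute viable counts at washout, I will look weekly for motile, multiplying cells and passage any positives. Each score will be the fraction regrown by day 21, with a binomial interval. Negatives will stay beyond five weeks, and be reported as showing no regrowth by the last day checked.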